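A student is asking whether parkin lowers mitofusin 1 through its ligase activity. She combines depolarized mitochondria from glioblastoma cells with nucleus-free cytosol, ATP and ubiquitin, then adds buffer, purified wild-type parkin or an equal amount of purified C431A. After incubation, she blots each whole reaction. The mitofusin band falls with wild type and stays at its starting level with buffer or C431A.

**1. When can recovery with a catalytic mutant mislead, and can that happen here?**

In intact cells, parkin can lower a protein by repressing its gene as well as by ubiquitinating it. A substitution at C431 can remove both effects, making repression look like degradation. That is when one uses intact parkin with a nuclear export signal. These reactions, however, contain no nuclei, and mitofusin 1 is encoded by a nuclear gene. There is no transcription of that gene to repress. The mutant is the appropriate control, and an export signal would add nothing.

**2. How should she analyze the comparison?**

She should first confirm that the bands lie within the detector's linear range and that the two parkin reactions contain equal amounts of enzyme. Next, she should normalize mitofusin to a stable mitochondrial matrix protein, which corrects for the amount of mitochondria loaded. For each form of parkin, she then calculates fractional loss as (buffer − parkin)/buffer, using normalized mitofusin signals from the same time point. Finally, she should repeat the comparison with independent preparations and report the difference between wild type and mutant with its uncertainty. Provided the mutant is soluble and folded, reproducible loss with wild type alone shows dependence on ligase activity.

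**3. What would establish that the protein is actually destroyed?**

Ubiquitination can weaken a band simply by shifting protein higher up the gel. She should inspect the whole lane and treat a portion of the finished reaction with a broadly acting deubiquitinase. Protein that was merely modified should return to its original position, whereas destroyed protein cannot. She should also run a reaction containing a proteasome inhibitor. If that preserves mitofusin, including its ubiquitinated forms, she can conclude that parkin drives its proteasomal degradation in this system.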